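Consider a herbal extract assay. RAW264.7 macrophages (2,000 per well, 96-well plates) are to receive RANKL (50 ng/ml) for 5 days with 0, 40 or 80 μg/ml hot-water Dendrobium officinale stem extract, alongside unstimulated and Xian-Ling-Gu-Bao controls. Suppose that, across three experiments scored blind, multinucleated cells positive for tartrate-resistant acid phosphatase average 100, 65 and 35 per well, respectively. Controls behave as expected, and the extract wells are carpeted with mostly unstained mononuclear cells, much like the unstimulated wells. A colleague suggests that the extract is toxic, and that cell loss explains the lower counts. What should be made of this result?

RANKL drives RAW264.7 cells to express tartrate-resistant acid phosphatase and fuse into multinucleated osteoclasts. Cells that do not differentiate keep dividing and remain mononuclear and largely unstained. Toxicity and blocked differentiation can both lower the osteoclast count, but they leave different wells behind.

For cell loss to explain these counts, the extract would have to leave too few precursors to meet and fuse, giving sparse wells with shrunken cells or debris. Instead, 2,000 cells have grown into a carpet resembling the unstimulated control, which takes several rounds of division. Plenty of precursors are available, and most have not switched on the osteoclast marker. A slight effect on growth could go unnoticed by eye, but it would not account for losing about two thirds of the osteoclasts in a crowded well.

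The colleague's explanation therefore does not fit. The extract inhibits RANKL-induced osteoclast formation in a concentration-dependent manner, by about 35% at 40 μg/ml and 65% at 80 μg/ml.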